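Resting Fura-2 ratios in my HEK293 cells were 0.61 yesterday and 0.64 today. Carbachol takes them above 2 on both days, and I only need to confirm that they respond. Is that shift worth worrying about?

No, a shift from 0.61 to 0.64 is about 5%, which is normal daily variation from loading, temperature or background subtraction. A rise above 2 with carbachol on both days clearly confirms that your cells respond, so carry on with the same settings. I would only investigate if the baseline kept climbing over several sessions or the response shrank markedly.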